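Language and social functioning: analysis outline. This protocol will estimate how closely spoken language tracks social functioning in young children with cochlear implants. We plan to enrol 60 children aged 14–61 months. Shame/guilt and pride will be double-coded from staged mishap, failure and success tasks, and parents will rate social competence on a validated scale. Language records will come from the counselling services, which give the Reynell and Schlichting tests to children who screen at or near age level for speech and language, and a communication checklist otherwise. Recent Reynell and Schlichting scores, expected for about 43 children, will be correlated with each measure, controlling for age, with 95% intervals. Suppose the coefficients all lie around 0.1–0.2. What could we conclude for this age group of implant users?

I first want to know who the missing 17 children are. Losing 28% at random would mainly cost precision, but these tests go to children who screen near age level. I would therefore be selecting on language itself, losing the delayed children in whom social difficulties may be most evident. Controlling for age cannot restore them.

How much could that matter? If screening cleanly removed the bottom 28% of a normal distribution, the remaining standard deviation would be roughly 70% of the original. With a linear relationship, observed correlations of 0.1–0.2 would correspond to roughly 0.15–0.3 overall. Imperfect screening would mean less attenuation. However, if social functioning suffers mainly below some language threshold, the full association could be considerably stronger, and these data would barely show it.

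Then I set that against sampling uncertainty. With 43 children, the 95% interval around 0.15 runs roughly from −0.16 to 0.43. Allowing for the restricted range lifts its upper end above 0.5, so even a substantial relationship remains possible.

I could conclude only that the estimates are small and imprecise among implant users whose language is already near age level. I could not conclude that language and social functioning are weakly related across implant users aged 14–61 months. For that, I would obtain one language measure with an adequate floor for all 60, or at least analyse the checklist records and compare social outcomes between the tested and untested children.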